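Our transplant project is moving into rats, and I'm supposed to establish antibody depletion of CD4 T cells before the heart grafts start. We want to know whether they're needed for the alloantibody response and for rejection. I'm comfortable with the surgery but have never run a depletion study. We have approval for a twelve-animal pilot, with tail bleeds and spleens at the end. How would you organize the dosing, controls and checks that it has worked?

I'd use the mouse anti-rat CD4 clone OX-38, low in endotoxin and azide-free, in the strain and sex of your future recipients. A reasonable starting schedule is 5 mg/kg intraperitoneally on days -3, -2, -1 and 0, then twice weekly, with day 0 representing surgery. Avoid W3/25, which is largely nondepleting.

Give four rats an isotype control and eight OX-38. Take four treated rats and two controls on day 0, and the rest on day 21, to test both initial depletion and durability. Bleed at baseline, day 0 and weekly, within your approved volumes, and collect lymph nodes alongside spleens, because blood can overstate depletion.

Use counting beads and stain for viability, CD45, CD3, CD4 and CD8. Residual antibody can mask CD4, so use a noncompeting clone, usually OX-35, and verify it on cells precoated with OX-38. Count CD3-positive, CD8-negative cells too, since these reveal survivors that have downregulated CD4. Set your target beforehand, such as 90% depletion in tissues, though OX-38 may fall short. If it does, try a higher dose, or thymectomy if repopulation is the problem. Late rebound can also reflect anti-mouse antibodies, so save serum.

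Check what else you remove. Rat CD4 is also on monocytes, macrophages, some dendritic cells and, unlike in mice, most splenic marginal zone B cells. OX-38 binds these B cells, and whether it depletes them in vivo is uncertain, but losing them could lower alloantibody independently of T cell help. Add a spleen panel with CD45RA, IgM, IgD, HIS57 and CD11b/c, and look for CD4 on those populations in controls. At both time points, compare absolute counts of marginal zone cells (CD45RA-positive, HIS57-bright), follicular cells and myeloid cells separately, since a B cell total can hide a selective loss. Freeze a piece of each spleen for histology.

For the grafts, include isotype-treated allografts, depleted allografts and syngeneic controls, following palpation, histology and donor-specific IgM and IgG by flow crossmatch. If other populations are affected, add back purified CD4 T cells after the antibody clears, or transfer them into athymic recipients, before attributing the result to T cells. Sort those cells on CD3 as well as CD4, because CD4 selection alone could bring marginal zone B cells along.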